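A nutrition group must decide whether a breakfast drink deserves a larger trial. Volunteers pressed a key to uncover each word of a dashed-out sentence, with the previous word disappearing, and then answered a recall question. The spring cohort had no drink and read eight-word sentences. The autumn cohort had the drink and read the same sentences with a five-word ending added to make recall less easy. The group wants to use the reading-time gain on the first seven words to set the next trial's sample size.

Collect a randomized comparison of drink and no drink at one sentence length before sizing the trial. The observed log-time difference equals the drink effect plus the length effect plus cohort differences. The length term cannot be assumed zero on early words: longer sentences can make unchanged words roughly a quarter faster, even with recall tested every time, possibly because the dashes preview length. That provisional figure contributes ln(0.75) ≈ −0.29 with a useless drink. Required sample size scales as 1/effect², so crediting this to the drink could leave the trial badly underpowered.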